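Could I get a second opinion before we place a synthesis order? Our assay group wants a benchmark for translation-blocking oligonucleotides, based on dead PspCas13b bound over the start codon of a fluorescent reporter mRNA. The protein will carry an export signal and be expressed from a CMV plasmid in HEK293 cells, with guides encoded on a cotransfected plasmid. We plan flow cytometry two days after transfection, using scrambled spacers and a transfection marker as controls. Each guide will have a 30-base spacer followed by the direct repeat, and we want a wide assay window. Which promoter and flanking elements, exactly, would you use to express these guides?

Would the usual U6 cassette do? It makes plenty of guide, but I need to ask where that guide ends up. Short U6 transcripts tend to stay in the nucleus. Your protein is made in the cytoplasm and is sent back there whenever it enters the nucleus. Some will load while shuttling, but I expect much of it to stay empty.

Does that matter here? A nuclease can destroy many messages in turn, so a little loaded protein goes far. A dead enzyme blocks one message at a time. A transfected reporter can yield thousands of messages per cell, each starting translation perhaps several times a minute. Tenfold repression needs them covered at least ninety percent of the time. So I expect the supply of cytoplasmic guide to limit your window.

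Is timing a bigger threat? I doubt it. Two days is ample for expression, and the marker lets you gate out untransfected cells.

How would I get more guide out? A CMV transcript would be exported, but with extra sequence and a long tail. The U1 snRNA promoter suits this better. It makes short, capped RNAs whose ends are set by the 3′ box, and these leave by the snRNA export route. Omitting the Sm site should keep them from being reimported. Could the cap hinder loading? Possibly, but it sits at the spacer end, away from the repeat that the protein grips.

I would order the human U1 promoter, about 400 bases including its distal and proximal elements, running to the native start site. Follow it with a starting A, your 30-base spacer, the 36-base PspCas13b repeat, and the native U1 downstream sequence containing the 3′ box, with its natural spacing. Include no U1 RNA body, poly(A) signal or added T terminator. I am fairly confident this will beat U6, though unsure by how much. Compare one spacer under both promoters before ordering the full set.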